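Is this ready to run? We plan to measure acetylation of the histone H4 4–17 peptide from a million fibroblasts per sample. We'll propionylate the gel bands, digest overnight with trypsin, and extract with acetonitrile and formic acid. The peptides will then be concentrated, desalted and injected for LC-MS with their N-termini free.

Best answer: When peptides come out of a gel, I look for any later reaction whose dose was chosen for clean solutions. Material carried along from a preparation can leave such a reaction unfinished, dividing each analyte between two signals.

For histones, the step to watch is N-terminal labeling with phenyl isocyanate (PIC). The in-solution recipe, 1% stock for 60 minutes, under-labels gel extracts, possibly because carryover consumes reagent. They get 3 µl of fresh 5% PIC per 10 µl for 90 minutes at 37 °C instead.

However, you do no labeling after extraction. There is no PIC reaction to fall short, or for the formic acid to impair. Extract as planned, desalt and inject, and search with free peptide N-termini.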